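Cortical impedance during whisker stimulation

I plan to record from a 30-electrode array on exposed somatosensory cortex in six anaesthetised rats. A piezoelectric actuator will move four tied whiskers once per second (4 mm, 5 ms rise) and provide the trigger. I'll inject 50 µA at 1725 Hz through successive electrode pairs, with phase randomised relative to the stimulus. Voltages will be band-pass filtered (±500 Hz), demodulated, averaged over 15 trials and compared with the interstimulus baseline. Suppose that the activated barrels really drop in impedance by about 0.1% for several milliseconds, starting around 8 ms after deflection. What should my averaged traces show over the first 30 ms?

An impedance change modulates the amplitude of your 1725 Hz carrier, so it survives demodulation and averaging whatever the carrier's phase. The ±500 Hz band gives roughly 1 to 2 ms resolution, enough to follow a dip lasting several milliseconds.

The actuator is also locked to the trigger, so could it produce a similar dip? A 5 ms ramp puts most of its electrical energy below a few hundred hertz, well outside your 1225 to 2225 Hz passband, as do evoked potentials. Any pickup within the band has a random phase relative to the carrier and shrinks with averaging. Vibration could survive by modulating electrode contact, but moving four flexible whiskers transmits very little force to the cortex. It would also start during the movement, rather than appearing around 8 ms over the activated barrels. Neither is a credible mimic here.

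Each voltage measurement samples inactive tissue as well as the barrels, so its fractional change will be smaller than the local 0.1%, perhaps roughly 0.01% on sensitive channels. Fifteen trials will reduce random noise about fourfold.

Your traces should therefore stay near baseline until about 7 to 8 ms, show a slightly smoothed deflection lasting several milliseconds, and return to baseline well before 30 ms. It will be clearest, and usually a voltage decrease, where current passes through the activated barrels. Some electrode geometries will reverse the sign, and distant channels will show only noise.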